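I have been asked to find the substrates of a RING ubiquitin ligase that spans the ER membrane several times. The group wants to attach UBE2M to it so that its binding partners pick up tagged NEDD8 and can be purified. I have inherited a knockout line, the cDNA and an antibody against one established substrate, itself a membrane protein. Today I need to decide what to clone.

My instinct is to remove the RING and preserve everything else. But a fusion that keeps its membrane region can accumulate nicely and label almost nothing, while a small cytosolic piece can label even a membrane-anchored target. Better access for UBE2M might explain that, though the cause is unproven.

I will therefore clone three RING-free fusions together. One gets the smallest cytosolic domain that might bind substrates or their ubiquitin chains, another extends it through the neighboring binding region, and the last is the whole protein minus its RING. I must not dismiss a domain because its annotation mentions only ubiquitin or E2 binding.

Each goes into the knockout with His-biotin-NEDD8, with unfused ligase as the baseline. After checking expression, I will require both increased total conjugates and modification of our established substrate. Only constructs that meet both conditions go to mass spectrometry, preferably two of them.

This advice rests on a single ligase, and soluble pieces may miss recognition within the bilayer, so my own blots will choose the construct.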